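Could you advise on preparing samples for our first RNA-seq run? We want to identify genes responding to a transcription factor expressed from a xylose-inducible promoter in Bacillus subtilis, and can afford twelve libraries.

I would use the twelve libraries for two strains, each with and without xylose, in three biological replicates. Compare your inducible strain with an empty-vector control, ideally both lacking the native transcription factor gene. The control matters because xylose itself changes gene expression.

Grow independent colonies in LB at 37°C, avoiding glucose, which represses many xylose systems. At an OD600 of about 0.3, split each culture, add 0.5% xylose to one half, and harvest both after 15 to 20 minutes. A short induction favours direct targets. First run a small RT-qPCR pilot on the factor and any known target to choose the earliest time and lowest dose that work.

Mix 5 ml of culture with two volumes of RNAprotect Bacteria, pellet, and store at −80°C. Lyse with lysozyme or bead beating, then column purify and treat with DNase. Aim for 1 µg of RNA with a RIN above 8. Process each replicate's four samples together, and freeze spare pellets.

Request stranded libraries with rRNA depletion suitable for Bacillus, since poly(A) selection will not work, and about 10 million reads each. In DESeq2, test the interaction between strain and xylose to find your responding genes.

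If the pilot shows substantial leakiness, or you want to separate early from late responses, sequence both strains with xylose at 10 and 30 minutes instead.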